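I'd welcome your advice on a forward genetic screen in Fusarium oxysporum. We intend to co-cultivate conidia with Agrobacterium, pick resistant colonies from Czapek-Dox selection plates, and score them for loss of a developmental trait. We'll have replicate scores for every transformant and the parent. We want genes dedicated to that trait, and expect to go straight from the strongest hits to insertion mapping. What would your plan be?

Your colonies will come from minimal agar after co-cultivation, which looks like proof that they need no supplements. Yet some F. oxysporum mutants recovered this way cannot grow there alone, so a lost trait could reflect poor nutrition. Before mapping, obtain bacteria-free, single-spore cultures of your hits and parent on rich medium. Spot equal doses of washed conidia, far apart, on potato dextrose agar and unsupplemented, drug-free Czapek-Dox. Compare the colonies after seven days at 25°C. Investigate weak growers separately, and map first the hits that grow normally on both.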